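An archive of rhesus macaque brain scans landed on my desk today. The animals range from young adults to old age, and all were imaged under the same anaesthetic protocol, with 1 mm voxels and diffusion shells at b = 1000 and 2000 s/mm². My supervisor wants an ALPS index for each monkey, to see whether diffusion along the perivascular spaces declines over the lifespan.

The decision that matters most is where I put the regions. ALPS treats left–right diffusion as perivascular, yet axons running that way contribute too. While they are a minority, the voxel stays blue or green, its principal eigenvector looks right, and its FA is unremarkable. If those axons change with age, I could get a trend from wiring alone. I need a map that exposes them.

1. I will fit tensors to the b = 1000 shell, align them to the anatomical axes, and compute λ2/λ3, the second eigenvalue divided by the third.
2. On a copy of each colour FA map, I will turn voxels above 1.8 black. That value is empirical and I cannot assume it suits macaques, so I will check in a few animals that known crossings vanish and coherent tracts remain, then freeze it.
3. With ages concealed and both maps open, I will find the slice through the lateral ventricle bodies where the blue projection and green association bands are most distinct.
4. On the blackened copy, I will put one region in each band on each side. The human size is 2 × 2 voxels at 2 mm, so I will check that 2 × 2 of my smaller voxels fits these tracts. Any region containing black voxels or a lesion gets moved.
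5. Having two shells, I can also look for secondary left–right peaks in the fibre orientation distributions, though that check is untested.
6. I will calculate (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc), repeat the placement independently on the ordinary map, and report both age slopes.

I expect the screened values to be lower and probably tighter. That alone proves little, since the eigenvalue ratio resembles ALPS and I may be trimming true signal. Sparse crossings and those under about 50° will also slip through. I will not present either index as a measure of glymphatic clearance.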